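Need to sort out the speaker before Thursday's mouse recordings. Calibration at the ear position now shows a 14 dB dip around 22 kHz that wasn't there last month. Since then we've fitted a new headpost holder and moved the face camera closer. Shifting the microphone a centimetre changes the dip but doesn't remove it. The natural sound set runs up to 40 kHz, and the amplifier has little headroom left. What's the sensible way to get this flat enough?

Fix the geometry first, because this is probably a reflection from the camera or holder. The wavelength at 22 kHz is about 16 mm, which explains why a centimetre matters. Boosting 14 dB would take 25 times the power at that frequency, which you don't have.

- Clamp the microphone at the ear position and measure with the camera pulled back, then with the holder removed.
- If it's the camera, move it back and zoom in, or angle it so reflections miss the ear.
- If it's the holder, cover the exposed faces with 1 to 2 cm of open-cell acoustic foam, or reposition the speaker for a clear path.
- If the dip survives removing both, measure close to the speaker on axis, then try a spare speaker and microphone.

Once the notch is shallow, equalize to 40 kHz with a smoothed inverse filter, mostly cutting peaks and limiting boosts to 3 to 6 dB as headroom allows. Within about ±5 dB is a reasonable target. Verify with a dummy head at several positions a few millimetres apart, and check your loudest sounds for clipping.

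If it's still there on Thursday, leave the notch uncorrected, save the impulse response and convolve your stimuli with it for analysis. Treat results from neurons tuned near 22 kHz cautiously.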